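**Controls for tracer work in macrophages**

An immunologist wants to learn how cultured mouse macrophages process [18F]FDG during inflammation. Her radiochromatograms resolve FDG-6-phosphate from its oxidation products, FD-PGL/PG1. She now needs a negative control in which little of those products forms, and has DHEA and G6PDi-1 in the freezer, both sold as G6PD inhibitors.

The customary control is an inhibitor validated on glucose-6-phosphate, but that validation does not carry over to FDG. Either compound may instead increase tracer uptake and FD-PGL/PG1. Build the control genetically. Prepare one culture with G6PD knocked down and another with hexose-6-phosphate dehydrogenase knocked down, verify protein loss, and compare their labelled products with control cells. The first may lose over half, and the second almost none. Evaluate each drug with FDG-6-phosphate in lysates and FDG in cells. These expectations rest on limited cancer-cell evidence, with mixed findings elsewhere, so verify them in macrophages.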